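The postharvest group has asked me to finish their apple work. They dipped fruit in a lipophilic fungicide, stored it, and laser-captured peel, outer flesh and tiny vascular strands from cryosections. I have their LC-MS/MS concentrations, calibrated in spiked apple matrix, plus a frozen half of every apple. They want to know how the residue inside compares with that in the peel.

What would make these numbers comparable? Each tissue would have to yield the same fraction of its fungicide, and I can't assume that of waxy peel and watery flesh. Unequal losses could distort or even invert the comparison. A spike added at extraction says nothing about what vanished during cutting or stayed bound.

I don't know that this happens in apples, but the frozen halves let me find out. I'll separate peel and outer flesh by hand, matching the sampled depths as well as I can, and analyze ordinary homogenates. I'll also test how the compound survives bench time in each.

For each tissue, my factor f will be the geometric mean of captured concentration over homogenate concentration, paired by apple, with a confidence interval. The flesh-to-peel ratio then gets multiplied by f(peel) / f(flesh), with both errors included. Equal factors would leave it unchanged.

The strands are too fine to isolate by hand. I'll lend them the flesh factor, declare that assumption, and try other reasonable values. My report will distinguish adjusted figures from raw ones.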